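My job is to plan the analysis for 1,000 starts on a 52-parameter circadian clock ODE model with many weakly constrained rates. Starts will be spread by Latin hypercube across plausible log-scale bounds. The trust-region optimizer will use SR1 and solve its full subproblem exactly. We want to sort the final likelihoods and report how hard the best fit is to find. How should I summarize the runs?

Most people would ask about clustered starting points, but the Latin hypercube takes care of spreading them. I'm more interested in the way an uncertain estimate feeds a solver that makes no allowance for uncertainty in its shape. When a method follows every feature of an estimated surface, where it ends up can say as much about the estimate as about the real terrain.

Our surface is built by SR1, whose negative curvature can be unhelpful, and an exact solver will chase it. That is the likely, though unproven, reason that exact steps often give fewer successes per gradient evaluation than steps kept to the gradient–Newton plane. My sorted plot might show a tiny best-fit plateau, and I'd call the clock model intrinsically difficult when part of the difficulty was ours.

Other people's results are divided, so I need our own comparison before fixing the analysis. I'll give a first batch of identical starts to both solvers. In the two-dimensional version, an indefinite scaled Hessian means swapping the Newton direction for the eigenvector with the most negative eigenvalue.

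For each solver I'll report the runs within two negative log-likelihood units of the best pooled fit, that count divided by total gradient evaluations, and the fraction of iterations with an indefinite Hessian. Keeping the count visible stops fast failures from passing as efficiency. The remaining starts will use the plane unless exact steps clearly do better, and I'll label every success rate with its solver.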